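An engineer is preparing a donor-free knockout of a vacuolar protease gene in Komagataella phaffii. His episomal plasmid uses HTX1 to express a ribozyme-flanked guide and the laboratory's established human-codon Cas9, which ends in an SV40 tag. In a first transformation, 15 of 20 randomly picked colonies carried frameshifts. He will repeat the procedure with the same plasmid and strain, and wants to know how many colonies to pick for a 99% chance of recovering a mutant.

Each colony's chance of being edited depends on active nuclease reaching the nucleus. That becomes a concern with MAD7, for which SV40 usually works poorly in this host and the localization signal must be matched to the coding sequence. Here the enzyme is Cas9, which SV40 serves well, so he should keep the plasmid.

With p = 15/20 = 0.75, n independent colonies all lack a frameshift with probability 0.25^n. Requiring this to fall below 0.01 gives n = 4. Picking eight allows for uncertainty in the estimate.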